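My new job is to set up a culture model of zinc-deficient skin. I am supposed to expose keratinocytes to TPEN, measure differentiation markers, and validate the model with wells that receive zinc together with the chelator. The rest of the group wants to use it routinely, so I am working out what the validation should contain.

I should run PSP-2, a Cu(I)-selective chelator that enters cells, and its copper-loaded form beside TPEN and vehicle before calling this zinc deficiency. My opening attempt will use 10 µM chelator for five hours, with equimolar Cu(I) for loading.

The zinc wells cannot validate the model alone. Given air and zinc-free buffer, TPEN robs a strong synthetic ligand of Cu(I), with oxygen fixing the metal as Cu(II). Filling TPEN with zinc first shuts that down too. Copper-loaded fibroblasts lose copper and manganese to TPEN, so I should anticipate similar losses in keratinocytes and check for them.

I will score viability everywhere and measure total metals by inductively coupled plasma mass spectrometry. Unchanged markers after PSP-2 count against copper only if copper actually dropped. If PSP-2 shifts the markers as TPEN does, while the loaded form neither shifts them nor hurts the cells, copper becomes my lead.

I will circulate the protocol as a metal-depletion model until copper and manganese checks, plus something independent like zinc transporter knockdown, justify a narrower name.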